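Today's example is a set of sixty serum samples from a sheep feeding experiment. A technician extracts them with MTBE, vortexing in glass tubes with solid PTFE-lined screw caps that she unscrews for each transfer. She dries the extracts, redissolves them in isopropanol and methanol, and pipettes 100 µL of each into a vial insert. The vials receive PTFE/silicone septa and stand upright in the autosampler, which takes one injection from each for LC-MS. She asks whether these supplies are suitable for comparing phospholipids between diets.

They are suitable, and we can see why by following the solvent. Silicone-backed septa become a serious source of contamination when a needle pierces them repeatedly and the vial is then vortexed with MTBE. The facing fractures, solvent washes the backing, and polysiloxanes enter the extract. That situation calls for plain PTFE discs and a conical side-port needle to avoid coring them.

Here, all the vortexing with MTBE happens under solid caps that are removed by hand. The septum appears only at the injection stage, where it is pierced once and the liquid stays well below it. Solvent never washes a punctured septum, so she should keep her PTFE/silicone closures and the autosampler's normal needle. She also keeps the benefit of a cap that reseals.

She can therefore run the batch in the usual way. First, she adds labeled internal standards to each serum sample before extraction, and takes a blank through the same tubes, solvents and transfers.

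Second, she finishes dissolving and mixing the extracts before filling the inserts. She pools a little of each extract for quality control and divides that pool among several vials.

Third, she caps the vials, loads them into the cooled tray and randomizes the injection order so that diet is not confounded with instrument drift. She injects the pool at the start and at regular intervals, and places a solvent blank after a concentrated sample to assess carryover.

Fourth, she integrates the phospholipid peaks and divides each area by that of the appropriate internal standard. She flags features that are prominent in the extraction blank or vary widely among the pooled injections, as she would for any batch.

Finally, she compares the normalized values between diets, treating each animal as one observation and correcting for the number of lipids tested. Nothing in this workflow calls for different caps.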